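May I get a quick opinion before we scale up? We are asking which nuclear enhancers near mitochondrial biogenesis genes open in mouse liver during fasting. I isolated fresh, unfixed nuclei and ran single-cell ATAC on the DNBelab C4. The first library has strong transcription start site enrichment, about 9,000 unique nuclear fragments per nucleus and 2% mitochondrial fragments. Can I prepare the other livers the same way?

Yes, carry on with your standard preparation. A low mitochondrial share matters when you need mitochondrial genotypes alongside chromatin. That calls for fixed whole cells, and on C4, cold methanol is preferred because formaldehyde appears to suppress recovery. Your nuclei were never fixed, and all your targets lie in the nuclear genome. The 2% simply reflects mitochondria being removed during isolation, which leaves more reads for your enhancers. Balance fed and fasted animals across runs, apply your usual quality filters, and compare accessibility within cell types using animals as replicates.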